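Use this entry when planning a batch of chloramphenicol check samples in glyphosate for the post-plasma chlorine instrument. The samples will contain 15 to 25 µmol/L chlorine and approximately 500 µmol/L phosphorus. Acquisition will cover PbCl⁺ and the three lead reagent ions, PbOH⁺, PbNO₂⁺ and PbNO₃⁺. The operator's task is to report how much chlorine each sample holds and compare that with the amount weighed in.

1. Use 1 mmol/L lead nitrate spray and 90 mL/min plasma oxygen throughout, so that all injections share the same conditions.
2. Never scale an area by the apex dip in reagent ions. This matrix removes almost a third of their intensity but only about a tenth of the PbCl⁺ area, so the scaled result runs about 30% above the amount added.
3. Inject solvent and glyphosate matrix, both unspiked and with 20 µmol/L chlorine added as chloramphenicol. Use the batch's own glyphosate lot, since any chlorine impurity may vary between lots.
4. Take spiked minus unspiked area for each pair. Otherwise, background chlorine could disguise suppression.
5. Divide the matrix difference by the solvent difference. This gives the share of chlorine response retained, and it decides the calibration.
6. If the ratio is further from one than the batch tolerance allows, dilute, prepare matched standards or use standard addition. Subtract the reagent blank, since these measures do not remove background chlorine.

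These steps are the default because they work whatever causes the mismatch. They cost injections and have not been shown to improve accuracy over scaling. Anyone wishing to scale must first do the following.

7. Run 0, 10 and 20 µmol/L added chlorine in solvent and matrix, in triplicate. Slopes are unaffected by a constant chlorine impurity.
8. Use flat-topped injections and read PbCl⁺ and reagent ions on the same plateau. This avoids comparing an apex with an area.
9. Compare the matrix-to-solvent slope ratio with the fraction of reagent ions remaining. If the ratio is clearly higher, do not scale. The gap then survives both artifacts, although this does not reveal which ion reacts. If both fall equally, scale only plateau readings in this matrix. If neither falls, calibrate normally and subtract blanks.

Without that check, report the results from step 6.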